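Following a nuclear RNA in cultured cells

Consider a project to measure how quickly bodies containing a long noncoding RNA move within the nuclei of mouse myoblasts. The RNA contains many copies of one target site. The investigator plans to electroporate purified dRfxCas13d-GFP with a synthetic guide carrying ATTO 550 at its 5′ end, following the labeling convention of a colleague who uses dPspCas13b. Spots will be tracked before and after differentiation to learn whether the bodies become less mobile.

A spot appears in such movies when many fluorescent protein molecules gather on RNA and stand out against the unbound pool. Each needs a guide, whose direct repeat is held by the protein and whose spacer pairs with the target. A blank nucleus can therefore reflect a failed guide even when the RNA is abundant.

The position of a dye can cause such a failure. With dPspCas13b in zebrafish embryos, Cy3 on the repeat abolishes labeling, whereas Cy3 on the spacer end supports it. If the dye acts by deforming the structure that the protein recognizes, other orthologs could be vulnerable too. For a different protein, dye and cell type, the choice calls for a direct comparison.

First, map the guide. The colleague's 5′ label sits on the spacer of a PspCas13b guide. RfxCas13d guides have the opposite orientation, so copying that convention would label the repeat.

Second, choose one spacer and order three guides. The leading candidate has ATTO 550 on the 3′ spacer end and a native repeat. The others are the planned 5′-labeled guide and an unmodified guide. A dye-free guide with 2′-O-methyl 3′-phosphorothioate on the 3′ spacer end is a useful addition, since that design works with dRfxCas13d in zebrafish.

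Third, deliver equal doses of protein and guide in every group, and image at the same interval with identical settings. In fish embryos this ortholog needs more protein than dPspCas13b, so titrate the amount for myoblasts instead of borrowing the colleague's dose.

Fourth, compare signal-to-noise in GFP, the channel common to all groups. One suitable measure is spot intensity minus local background, divided by the standard deviation of that background.

Fifth, confirm by single-molecule FISH that the spots contain the intended RNA, and screen further spacers if labeling is weak.

The investigator should order this small set first, led by the 3′-labeled guide, and measure mobility with whichever design gives the clearest verified spots.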